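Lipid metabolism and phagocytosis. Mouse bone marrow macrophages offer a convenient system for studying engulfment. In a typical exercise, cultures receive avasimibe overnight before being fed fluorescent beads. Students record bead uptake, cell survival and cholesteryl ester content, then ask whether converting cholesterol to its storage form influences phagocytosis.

These readings overlook a second enzyme. In activated human CD4+ T cells, avasimibe curbs glucosylceramide synthase, increasing plasma membrane ceramide and depleting hexosylceramide to roughly the extent that the synthase inhibitor D-PDMP does. Macrophages may differ, so assay both lipids in treated and untreated membranes.

Next, compare uptake under pactimibe, an esterification blocker dosed for equal ester loss, and under synthase knockout or the selective inhibitor eliglustat. Credit esterification when pactimibe alone mimics avasimibe and preserves sphingolipids. Resemblance to D-PDMP is insufficient to implicate the synthase, because that compound has unrelated actions.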